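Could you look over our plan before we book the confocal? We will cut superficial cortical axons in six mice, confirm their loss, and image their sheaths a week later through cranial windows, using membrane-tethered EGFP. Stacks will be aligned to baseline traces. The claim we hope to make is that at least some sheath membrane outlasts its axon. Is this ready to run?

You will be recognising an injured structure by its label, and injury can dim a label until something present is scored as absent. Cells dying of a fluorescent reporter virus, for instance, can go dark and be counted as uninfected. Your sheaths may likewise become bright pieces linked by faint membrane that two-photon imaging detects and confocal can miss, so confocal lengths would probably exaggerate myelin loss.

For that to mislead you, though, your claim would have to depend on how much is gone. Yours depends on seeing that something remains. Any piece you find on the original trace supports it, and overlooked membrane could only add to that support.

Go ahead with the confocal as planned. Match the surviving pieces to their baseline traces, and report that sheath membrane persists after the axon has disappeared.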